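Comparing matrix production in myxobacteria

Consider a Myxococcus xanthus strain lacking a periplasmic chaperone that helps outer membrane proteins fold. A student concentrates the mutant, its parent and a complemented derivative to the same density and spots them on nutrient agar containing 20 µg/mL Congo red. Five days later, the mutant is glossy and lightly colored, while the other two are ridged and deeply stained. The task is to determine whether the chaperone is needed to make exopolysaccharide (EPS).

A stain incorporated into agar is also a growth condition. Congo red can inhibit envelope mutants at routine concentrations, and the resulting shortage of biomass can resemble a shortage of EPS. Because the restored gene also restores dye resistance, complementation cannot separate these causes. Survival and staining must be assessed independently.

Begin by spotting all three strains and a known EPS-deficient control on matched plates with and without Congo red. Five days at 33°C is a suitable starting incubation. Give growth and color separate scores.

Next, obtain viable counts. This step is essential because the survivors of a heavy inoculum can fill a spot and disguise inhibition. Plate a tenfold dilution series on 1.5% agar with and without dye, in three replicates. A strain's plating efficiency is its colony-forming units per mL on dye divided by those on plain agar. Fold sensitivity is the parental efficiency divided by the mutant efficiency.

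For independent staining, prepare one set of 0.5% agar plates with 50 µg/mL calcofluor white and another with 20 µg/mL trypan blue. View calcofluor fluorescence under ultraviolet light. The comparison is valid only when growth is similar and the negative control stains poorly. An inhibitory dye must be used at a lower concentration.

Finally, examine the permeability of any sensitive mutant with several probes. Heightened susceptibility to bulky or hydrophobic drugs, such as vancomycin and rifampin, with unchanged susceptibility to the smaller ampicillin, supports a defective outer membrane barrier.

Reduced survival with normal alternative stains is reported as Congo red sensitivity with no detectable EPS defect. Several weak stains with comparable growth indicate reduced EPS. The two conditions can occur together, and modest EPS changes may be invisible on plates. Since the frequency of this artifact is not established, it should be checked in each mutant. It is unlikely when the dye affects neither growth nor plating efficiency.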